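After 60 minutes in high potassium chloride, a dissected fly brain has barely switched on its activity marker genes. An hour is ample when neurons are fired by light, but potassium, for unknown reasons, needs about 90 minutes. Whenever a quick response sets the sampling time, a slower one can be mistaken for almost none.

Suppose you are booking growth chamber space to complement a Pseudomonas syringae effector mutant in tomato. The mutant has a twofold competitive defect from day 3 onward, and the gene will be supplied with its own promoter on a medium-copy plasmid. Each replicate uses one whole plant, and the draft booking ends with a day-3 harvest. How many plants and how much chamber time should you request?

Both numbers rest on a borrowed endpoint. The defect, like the response to light, sets the clock, while rescue, like the response to potassium, may run behind it. Extra day-3 replicates would then only make a false rejection of the construct more convincing.

In bean, plasmid rescue can be missing at day 4 yet look complete at day 14, well into the population plateau. A similar lag in tomato is only a suspicion, and the flies tell us nothing about its length, so book enough to find out.

1. Run a wild-type growth curve, and pick harvests during rapid growth, at the start of the plateau and late in it.
2. Reserve the chamber through the last harvest, and declare that the primary endpoint.
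3. Compete mutant and complemented mutant separately against wild type at 1:1. Three replicates at three harvests require 18 plants, or 54 over three experiments, plus empty-vector controls.
4. Report failed complementation only if, at the late harvest, the plasmid is retained and both strains remain similarly attenuated.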